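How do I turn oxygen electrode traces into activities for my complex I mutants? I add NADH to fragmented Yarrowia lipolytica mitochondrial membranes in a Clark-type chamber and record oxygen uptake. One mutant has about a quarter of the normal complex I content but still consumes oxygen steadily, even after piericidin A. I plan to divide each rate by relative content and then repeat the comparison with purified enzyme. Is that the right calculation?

Best answer: Replace NADH with deamino-NADH before calculating anything. Yarrowia membranes contain NDH2, an alternative dehydrogenase that feeds electrons from NADH into the same quinone pool and ignores piericidin. The electrode cannot tell which enzyme supplied them, so an inactive mutant can look both active and resistant. NDH2 essentially does not oxidize deamino-NADH.

Record wild type and mutant with 200 µM deamino-NADH, with and without 1 µM piericidin A. Include alamethicin so that the donor reaches enzyme inside sealed vesicles. Run NADH traces too, because insensitive uptake confined to those traces indicates NDH2.

Use inhibited wild type with deamino-NADH as the baseline. If the mutant matches it and piericidin makes no difference, report no detectable activity and give content separately. Your planned division would multiply that background by four. If the inhibited mutant clearly exceeds baseline, test resistance by titration. Simply subtracting its inhibited rate could hide real activity.

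Keep deamino-NADH when you move to purified enzyme, because variable amounts of NDH2 can remain after both nickel-affinity and size-exclusion chromatography.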